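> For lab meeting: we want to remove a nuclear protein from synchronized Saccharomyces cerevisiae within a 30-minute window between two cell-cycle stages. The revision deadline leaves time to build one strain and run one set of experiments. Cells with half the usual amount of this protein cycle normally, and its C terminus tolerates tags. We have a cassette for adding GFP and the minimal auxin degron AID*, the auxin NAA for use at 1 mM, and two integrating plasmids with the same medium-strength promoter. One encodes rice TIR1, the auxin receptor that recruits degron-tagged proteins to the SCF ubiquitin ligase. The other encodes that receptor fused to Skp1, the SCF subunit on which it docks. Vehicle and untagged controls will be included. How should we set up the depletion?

With only one strain to build, the real choice is the receptor. The fusion sounds stronger, since tethering TIR1 to Skp1 ought to help it assemble into the ligase, and we need speed. But let's think about what that tether is for. As I know the system, it was a remedy for weak degradation in fission yeast. It helps when docking on the host Skp1 is limiting, whereas in budding yeast unfused rice TIR1 already works well, often removing nuclear proteins within tens of minutes.

So we have little reason to expect a gain, and there could be a cost. Skp1 also serves the other F-box proteins and the kinetochore, so an extra, modified version might disturb the very cell-cycle transitions we are studying. A more active receptor might also degrade more target before we add auxin. Those are risks, not established faults, but we would have no second strain to fall back on.

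Could plain TIR1 let us down? It can cause some degradation without auxin too, but the promoter is moderate and our cells tolerate half the normal protein level, so we have room for modest leakage. The tag is unlikely to be the problem, given that the C terminus accepts tags. Nuclear location is no obstacle either, because SCF and proteasomes are active there. NAA at 1 mM could have effects of its own, which the untagged cells given NAA will reveal.

That leaves the depth of depletion. Since half the protein is enough for normal cycling, a partial drop could give us a misleading negative, and the rate varies among targets. We should therefore take samples for an immunoblot at zero, 10, 20 and 30 minutes from the experimental cultures themselves.

I'm fairly confident in the simple setup. Let's tag the C terminus with GFP and AID*, integrate unfused rice TIR1, and add 1 mM NAA to the synchronized cells at the start of the window, alongside the planned controls.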